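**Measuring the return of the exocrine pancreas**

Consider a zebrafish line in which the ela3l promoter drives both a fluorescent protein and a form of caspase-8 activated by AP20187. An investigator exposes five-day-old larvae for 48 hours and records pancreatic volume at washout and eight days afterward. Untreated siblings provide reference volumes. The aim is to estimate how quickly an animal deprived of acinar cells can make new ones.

Such volumes arise from three overlapping processes: clearance of dead cells, division of survivors and differentiation of progenitors. To see the third, the investigator must all but eliminate the second, and this depends mainly on age at treatment. In five-day-old larvae, acinar tissue fluoresces strongly but is still proliferating fast. Several percent persists and promptly regrows, probably because immature cells begin expressing caspase only after the drug is gone.

The remedy is to wait for proliferation to subside and give 5 µM AP20187 between 7 and 9 days post fertilization. Loss is then virtually complete, and recovery pauses for about four days before gathering speed, apparently from ela3l-negative progenitors.

Measure every second day from washout to day 8, supplying EdU for the preceding 48 hours, and divide each volume by that of same-age controls. Days 2–4 should show almost no reporter-positive nuclei, with or without EdU. Day 8 cannot establish completeness, because the two schedules converge by then.

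This window is not a proven optimum. Under different rearing conditions, locate the decline by labeling untreated larvae with EdU at successive ages.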